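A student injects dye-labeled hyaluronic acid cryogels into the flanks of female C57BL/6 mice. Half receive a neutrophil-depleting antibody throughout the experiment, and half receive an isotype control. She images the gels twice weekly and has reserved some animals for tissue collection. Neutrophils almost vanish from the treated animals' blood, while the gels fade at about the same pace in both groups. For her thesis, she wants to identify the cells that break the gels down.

**Question 1. What should she measure, and what can this experiment establish?**

She should divide each gel's fluorescence by its early baseline, recording the time to 50% signal and any plateau. She should also count neutrophils in explants early and near the control half-life, including intracellular Ly6G staining because the antibody can mask surface Ly6G. The residual fraction is the depleted count divided by the control count. Any other targeted lineage needs the same check, since clodronate, for example, can clear blood monocytes while sparing implant macrophages.

Even a remainder of a few percent might supply enough oxidant, because fresh neutrophils keep arriving. She can report only that depleting circulating neutrophils did not appreciably change degradation and that their role is unresolved. She cannot credit other cells.

**Question 2. Which experiments would tell her most?**

She should disable the oxidative burst by using gp91phox-deficient females, compared with normal females of the same background. This removes the suspected activity even from cells that reach the gel. If that activity drives breakdown, gels should persist well after control gels disappear.

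She should also irradiate normal mice, transplant stem cells, and sample implants during any plateau and as degradation begins. Dependence on neutrophils predicts a pause, perhaps of a few weeks, that ends when they arrive. Oxidized alginate, which degrades by hydrolysis, checks specificity and should disappear equally fast in irradiated and healthy hosts.

**Question 3. If those predictions hold, what may she conclude?**

The results would support a key role for functional neutrophils without excluding macrophages. The oxidase defect affects other phagocytes, and irradiation affects many lineages, as would using NSG mice. Specific attribution requires neutrophil-restricted deletion or rescue with normal neutrophils. Evidence for this approach is narrow, so she should repeat the tests before extending her conclusion to another material or site.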